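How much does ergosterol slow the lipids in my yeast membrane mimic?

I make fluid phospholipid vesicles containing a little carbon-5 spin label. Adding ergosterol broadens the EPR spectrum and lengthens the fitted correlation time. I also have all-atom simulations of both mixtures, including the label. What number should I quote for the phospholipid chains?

Quote a time calculated from the unlabelled chains, together with their order parameter. They may not have slowed at all. With cholesterol in simulated fluid DPPC, the upper chain orders strongly while its effective time barely moves, although a nitroxide there slows roughly twofold. Reports from different labs are mixed, and your sterol is different, so treat this as a possibility to test.

Build comparable unit axes u from the cross product of the label's two N–C bonds and that of the host's two C–H bonds at sn-2 carbon 5. A single C–H bond reports different motion. Average P2(u(0)·u(t)) over molecules and starting times, make sure it flattens, and fit:

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Compare S and the effective time, wτ1 + (1 − w)τ2, for each species in each mixture. Avoid deriving time from S through a cone with fixed diffusion, since that builds in a speed-up which slower diffusion can cancel. Check the simulated label against your spectra and the chains against NMR relaxation.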